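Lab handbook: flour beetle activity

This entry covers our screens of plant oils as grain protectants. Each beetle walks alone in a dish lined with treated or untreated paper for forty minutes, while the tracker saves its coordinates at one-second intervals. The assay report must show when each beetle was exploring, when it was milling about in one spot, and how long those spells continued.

1. Flag reversals wherever successive velocities satisfy v₁·v₂ < 0. Omit turning angle, because jitter dominates it at low speed.
2. Calculate speed and acceleration, using |v₂+v₁|/Δt for flagged frames and |v₂−v₁|/Δt otherwise. Their correlation may distinguish milling. Apply asinh(value/noise), taking noise from an immobilized beetle, to avoid the logarithm's long left tail.
3. Build a hidden Markov model with Student's t emissions. **This step matters most**, because outliers survive transformation, and under Gaussians a single stumble can split a spell. Use five degrees of freedom and a scale matrix of 0.6 times the covariance. Multiply by the state's probability of the observed flag.
4. Hold the switching probability at 1/86,400 per frame and pool covariance across states, so that changes require sustained evidence. Events lasting a frame or two will be missed.
5. Split a one-state fit into slower and faster copies. Repeat forward-backward and weighted-moment updates until stable, then make one unconstrained pass for separate covariances and rates.
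6. Refit time-shuffled frames, where switching should nearly disappear. These settings come from worms, so also inspect videos, try 1/300, and report the value used.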